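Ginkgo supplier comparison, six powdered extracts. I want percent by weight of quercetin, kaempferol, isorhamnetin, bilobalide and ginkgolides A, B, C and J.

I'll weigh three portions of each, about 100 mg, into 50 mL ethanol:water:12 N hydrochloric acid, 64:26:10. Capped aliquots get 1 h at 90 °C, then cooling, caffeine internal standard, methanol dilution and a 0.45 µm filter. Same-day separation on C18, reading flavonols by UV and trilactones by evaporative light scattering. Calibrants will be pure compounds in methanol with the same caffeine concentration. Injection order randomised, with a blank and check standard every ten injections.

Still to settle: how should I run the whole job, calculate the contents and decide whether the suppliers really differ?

The hot acid step converts flavonol glycosides to aglycones, so the three flavonol results represent free plus released material. The trilactones share that treatment while their calibrants do not, so any destruction would read as low content. However, these compounds are unusually acid-resistant, and acid keeps their lactones closed. Their main vulnerability, especially for bilobalide, is ring opening at neutral to alkaline pH. Losses large enough to distort the comparison are unlikely, and a spike carried through heating can document recovery.

Light scattering imposes a more practical limit. At 2 mg/mL of extract, a constituent at 0.3 to 3% gives only 6 to 60 µg/mL before dilution. Minor ginkgolide J may therefore approach the quantification limit. Methanol dilution should be modest, with anything below the lowest reliable standard reported as such.

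The job can run as proposed. Mix each powder, weigh accurately, sonicate to dissolve, heat tightly capped aliquots and cool before opening. Use a gradient with a volatile acid, such as formic acid, that separates the trilactones from the early sugars and flavonols. Calibrate flavonols near 370 nm against caffeine read near 273 nm. Fit each trilactone with its own log area versus log concentration curve, because scattering is nonlinear, and apply caffeine's UV-based volume correction to the resulting concentration.

Percent by weight is 100 × C × 50 × D / m, where C is the vial concentration in mg/mL, D is the total aliquot dilution and m is the powder mass in mg, on a consistent moisture basis. Report flavonols as aglycones, without the glycoside conversion factor. Compare the three preparations per extract by ANOVA and Tukey intervals, allowing for eight analytes. Differences exceeding both preparation scatter and a preset practical margin, perhaps 10% relative, show that these lots differ, while extending that to suppliers requires several lots each.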